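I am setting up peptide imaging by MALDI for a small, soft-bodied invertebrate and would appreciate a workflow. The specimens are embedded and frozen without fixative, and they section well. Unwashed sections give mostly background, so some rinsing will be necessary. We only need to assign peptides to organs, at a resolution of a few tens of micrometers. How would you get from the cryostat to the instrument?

Above all, move fragile sections straight from their last rinse into a critical point dryer while they are wet with isopropanol. Evaporating the solvent, whether by gas stream or desiccator, can tear unfixed tissue enough to confuse even organ-level maps. Going through supercritical CO₂ means that no liquid surface retreats through the sample.

Ask your electron microscopy facility for a dryer, and do the rinsing beside it. Use 10 s of ice-cold 150 mM ammonium acetate, then 30 s of pure isopropanol, and cover the sample with more isopropanol in the chamber. Introduce liquid CO₂ slowly and flush for 4 min, extending this if your instrument leaves solvent behind. Keep conditions beyond 31 °C and 1200 psi for 4 min. Lower the pressure gradually to 550 psi, with enough warmth to prevent condensation, before venting and applying matrix.

Experience so far is qualitative and comes from planarians. Try neighboring sections with ordinary drying too, comparing damage, peptide strength and leakage outside the tissue. Sturdy specimens will not need the dryer. Lipids and small metabolites require separate validation because the solvents may extract them.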